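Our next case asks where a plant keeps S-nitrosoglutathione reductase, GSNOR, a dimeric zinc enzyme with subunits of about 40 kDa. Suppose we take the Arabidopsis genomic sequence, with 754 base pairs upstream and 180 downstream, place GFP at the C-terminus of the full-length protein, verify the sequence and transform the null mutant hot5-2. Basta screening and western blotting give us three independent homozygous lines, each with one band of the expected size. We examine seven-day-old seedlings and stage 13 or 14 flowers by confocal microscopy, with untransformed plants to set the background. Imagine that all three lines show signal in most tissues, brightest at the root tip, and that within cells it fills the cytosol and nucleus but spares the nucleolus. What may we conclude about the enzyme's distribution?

The signal begins with transcription from the native upstream region and gene body. Distant regulatory elements could be missing, and insertion sites can alter expression, but agreement among three independent lines makes a position effect unlikely. The transcript then yields a fusion of about 67 kDa. Cleavage could release GFP, which would fill the cytosol and nucleus in much this way, but enough free GFP to account for a strong nuclear signal should appear near 27 kDa on an anti-GFP blot. The single full-size band argues against that.

The intact fusion must next fold and dimerise. Could GFP leave it inactive and misplaced? Loss of activity alone would not change the location, so the tag would have to alter targeting or stability substantially. Serious misfolding tends to give degradation or aggregates, whereas these lines show intact protein and a smooth distribution. Added bulk, roughly 135 kDa for the dimer, would also hinder nuclear entry more than promote it. A misleading pattern is therefore unlikely, and the null background offers a simple confirmation of function through rescue of the mutant's growth and fertility defects or its GSNOR activity.

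Finally, fluorescence becomes image brightness. Untransformed plants account for autofluorescence, but root tip cells are packed with cytoplasm, while mature cells are mostly vacuole. This could contribute several-fold to the brightness of the tip, so it limits claims about cytosolic concentration without changing where the protein is found.

The reasonable conclusion is that GSNOR, as reported by an intact fusion under its own promoter, is widely distributed in the seedlings and flowers examined, is especially abundant per unit of tissue at the root tip, and occupies the cytosol and nucleoplasm with little or none in the nucleolus. The images do not measure local activity or exclude a minor organellar pool.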